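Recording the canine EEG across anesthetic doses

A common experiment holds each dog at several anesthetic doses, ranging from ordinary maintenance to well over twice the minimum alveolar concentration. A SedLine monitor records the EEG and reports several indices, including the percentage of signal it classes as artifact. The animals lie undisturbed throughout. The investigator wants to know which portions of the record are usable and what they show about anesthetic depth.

The highest doses here can cause burst suppression, and SedLine sometimes classes flattened EEG as artifact in a motionless dog. Automatic rejection could therefore erase the deepest anesthesia. Low artifact does not exclude heavy suppression either. On limited evidence, artifact at peak suppression averages above awake levels with sevoflurane but below them with isoflurane and propofol, for unknown reasons. Before judging depth or rejecting anything, read the raw trace, suppression ratio and muscle activity together. A nearly flat trace with quiet muscles and acceptable impedance suggests real suppression and should be retained.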